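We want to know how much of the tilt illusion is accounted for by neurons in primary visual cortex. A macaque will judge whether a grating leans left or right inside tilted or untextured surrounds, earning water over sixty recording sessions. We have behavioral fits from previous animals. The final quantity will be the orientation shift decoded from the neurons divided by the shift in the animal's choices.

The denominator must reflect perception, so consider how choices arise.

Orientation x in surround c produces a percept x − P_c, with Gaussian noise of standard deviation S_c. The animal answers "right" when this exceeds a criterion D. With lapse rate λ and cumulative normal Φ,

Pr(right) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c).

Each curve reveals only P_c + D. Interleaved untextured trials, assumed to have P_c = 0, identify a shared D.

Now let rewards switch sides at x = B. For balanced stimuli, learning pushes that surround's criterion toward B − P_c. Setting B = 0 therefore cancels the behavioral shift and inflates our ratio. Rewarding ambiguous orientations randomly, always or never leaves lopsided errors elsewhere, which push the same way. The incentive disappears when B = P_c.

Accordingly, fit all surrounds jointly, using priors from the previous animals. Update trial by trial, set each B to the posterior mean of P_c without D, and center orientations there.

Estimation must outpace criterion learning. Validation is sparse, so test this with simulated learners before trusting the ratio.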